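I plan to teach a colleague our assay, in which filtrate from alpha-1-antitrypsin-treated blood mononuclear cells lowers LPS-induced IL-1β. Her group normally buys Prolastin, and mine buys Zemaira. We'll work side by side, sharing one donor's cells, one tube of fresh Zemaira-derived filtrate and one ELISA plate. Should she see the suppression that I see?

Two groups with different suppliers might well disagree, because manufacture leaves differences that labels omit. Lactoferrin products, for instance, inhibit yeasts very unequally, probably because some contain potent fragments. In your assay, suppression tracks the free Cys232 thiol, plentiful in Zemaira, whose purification includes reduction, and scarce in Prolastin. Prolastin-derived filtrate would do little or nothing, although the ranking reverses for ATP-triggered release.

But that disagreement requires two preparations, and you will both pipette from the same tube. What her group buys never enters the experiment. Expect her result to match yours within ordinary handling error. Run the session as planned, and treat any sizeable gap as a matter of technique.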